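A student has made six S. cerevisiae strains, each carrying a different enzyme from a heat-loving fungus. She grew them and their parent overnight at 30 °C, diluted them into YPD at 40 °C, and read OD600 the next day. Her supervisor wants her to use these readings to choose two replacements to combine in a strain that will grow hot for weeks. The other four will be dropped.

**1. Ranking the existing readings is the usual approach, but it could discard the best replacement. Why?**

A benefit can stay invisible for a day or two after cells leave 30 °C. One untested explanation is that they still rely on enzymes and lipids made before the shift.

**2. What should she measure before choosing?**

She needs densities from cultures that have settled at 40 °C. For every strain, including the parent, she should preculture five colonies separately and start each at OD600 0.1 in 20 mL of YPD, shaking at 200 rpm. Every 24 hours, she should read OD600 and restart at 0.1, transferring 0.1 × 20 mL / measured OD600. She should plan seven passages and add more if densities still drift, since each replacement may have its own delay.

**3. Which replacements deserve to go forward?**

She should favour those that beat the parent across lineages and consecutive stable passages. She can test each with a two-sided Welch's t-test on lineage means from a window chosen beforehand, such as the final three passages.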